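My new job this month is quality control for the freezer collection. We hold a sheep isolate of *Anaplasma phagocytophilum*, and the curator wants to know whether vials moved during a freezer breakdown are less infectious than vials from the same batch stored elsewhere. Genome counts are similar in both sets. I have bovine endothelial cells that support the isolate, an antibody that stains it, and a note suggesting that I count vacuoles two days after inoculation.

Matching genome counts tell me little, since dead bacteria retain DNA. I do need vacuole counts, but waiting two days worries me. If vacuoles have begun discharging by then, I will be scoring leftover primaries mixed with their offspring.

Chloramphenicol should preserve the first round by stopping the protein synthesis needed for exit. However, the familiar 16 h addition rests on one strain in RF/6A cells, and I have changed both strain and host.

My first task is therefore to infect, wash, and pass supernatant onto uninfected cells hourly. The earliest infectious sample dates the start of release. For the real comparison, I will plate twofold dilutions immediately after thawing, add 105 µM chloramphenicol (34 µg/ml) two hours ahead of that onset, and maintain it until fixation about eight hours later.

I must see full, countable vacuoles, no tiny satellites, and counts that halve with dilution. Then I can average four fields holding under 50 vacuoles at 40× and compare the vials by mean × (well area ÷ field area) × fold dilution ÷ ml plated.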